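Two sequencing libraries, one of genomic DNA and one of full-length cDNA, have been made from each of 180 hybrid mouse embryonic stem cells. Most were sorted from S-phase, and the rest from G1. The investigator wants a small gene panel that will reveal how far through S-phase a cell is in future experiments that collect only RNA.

Stage every cell by its own DNA before choosing any genes. Replication takes a locus from one relative copy to two, so a bin's read count is proportional to depth × local bias × copy state.

Normalizing depth and dividing by the G1 profile therefore leaves two levels. Assign these in 40–80 kb bins with a two-state hidden Markov model, leaving out X, abnormal chromosomes and blacklisted regions. Because replicated bins only accumulate, progress is R = 100 × replicated bins / analyzed bins. Both extremes look nearly flat, so retain R from 10 to 90.

A progression marker must vary with R. Fit log expression = smooth function of R + error, keeping genes at a false discovery rate below 0.05 with TPM of at least 1 in at least 20% of cells. Check that their diffusion map follows R, and that Plk1 rises along it in independent data. The panel applies within S-phase in this cell type.

Seurat's tumor-derived labels cannot replace R. Subtracting coarsely matched controls need not center scores on zero, so most of these S-phase cells, far beyond a quarter, can score doubly negative and be called G1.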